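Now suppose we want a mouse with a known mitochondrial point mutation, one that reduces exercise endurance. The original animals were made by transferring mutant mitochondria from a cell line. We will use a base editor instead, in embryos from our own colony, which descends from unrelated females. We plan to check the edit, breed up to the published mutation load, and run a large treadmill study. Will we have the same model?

We might not, however clean the edit, because the surrounding mitochondrial genome comes from our females. In flies, CoI T300I kills at 29 °C with leucine at CoIII 109, while an otherwise harmless proline rescues it. Whether that works through lipid binding or enzyme assembly, you would pick the same donor. Our mouse allele could have a partner too. So first compare the complete mitochondrial coding regions. If they differ, try embryos from the original maternal lineage, or the closest available. Failing a match, we run a small cohort, beside the original mice if possible, and expand only when endurance is reduced.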